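When is an untreated sample really untreated? Mutant mouse marrow given an empty vector can regain part of its missing DNA methylation simply during culture. Growth factors probably keep the cells' remaining methylating enzyme abundant, which narrows the gap that a rescuing gene could close.

In leaves, an introduced DNA switch that depends on methylation can seem indifferent to an enzyme sent to methylate it. The plant's own machinery has probably done the work beforehand. Both experiments undervalue an input because the system appears to provide it unasked.

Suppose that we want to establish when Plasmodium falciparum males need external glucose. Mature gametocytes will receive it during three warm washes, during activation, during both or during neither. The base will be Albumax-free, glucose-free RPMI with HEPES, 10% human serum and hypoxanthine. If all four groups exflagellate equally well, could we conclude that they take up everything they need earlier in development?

The group given glucose at neither stage is our empty vector, and serum, like the resident enzymes, supplies what we meant to withhold. At about 500 µM, its glucose supports full exflagellation. No group would ever be deprived, so we would wrongly place the requirement before the assay.

Unlike those enzymes, serum is easy to leave out, but doing so makes even glucose-fed samples unreliable, apparently because they need another of its components. A trace of serum preserves full exflagellation with glucose while allowing none without.

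1. Make the base with 0.1% human serum. This contributes about 5 µM glucose, a twentieth of the half-maximal concentration.
2. Split it and add 2 g/L glucose to one half.
3. Use the appropriate half for three brief, equally timed washes at 37°C, and for activation at room temperature with 100 µM xanthurenic acid, in between rinsing every group quickly three times at 37°C in its activation medium without xanthurenic acid, since even 1% carryover of glucose medium adds about 110 µM.
4. Count centres at 20 minutes, alongside a same-culture control with glucose and 10% serum.
5. Interpret the switched groups only if, across at least three cultures, continuous glucose matches that control and continuous deprivation gives no centres.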